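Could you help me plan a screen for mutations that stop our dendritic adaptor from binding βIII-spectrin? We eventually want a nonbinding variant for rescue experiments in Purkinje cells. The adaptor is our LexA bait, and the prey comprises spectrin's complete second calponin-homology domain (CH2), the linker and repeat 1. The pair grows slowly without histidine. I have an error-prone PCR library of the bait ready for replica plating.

Rebuild the prey before using that library. With so little starting signal, mildly impaired baits will look like nonbinders. In β-spectrins, the first helix of CH2 can suppress binding even after CH1 is gone, and your prey retains it.

1. Align βIII with mouse βII-spectrin. Start a new prey at the equivalent of βII residue 185, just past that helix, and end at the equivalent of 411.
2. Make a matched prey starting at the equivalent of 169, in case your adaptor needs intact CH2.
3. Test both with wild-type and empty bait across 0–200 mM 3-aminotriazole (3AT), including 1, 2, 5 and 10 mM. Confirm prey expression.
4. Since a cut fold can be sticky, check an unrelated bait and equivalently truncated paralogues.
5. Screen with the stronger specific prey, at a 3AT concentration that wild-type bait comfortably tolerates. Retest candidates and confirm that they make full-length bait.

The deletion can turn marginal growth into a strong signal, although your adaptor may behave differently. Whether the contact matters in Purkinje cells remains a question for the rescue experiment.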